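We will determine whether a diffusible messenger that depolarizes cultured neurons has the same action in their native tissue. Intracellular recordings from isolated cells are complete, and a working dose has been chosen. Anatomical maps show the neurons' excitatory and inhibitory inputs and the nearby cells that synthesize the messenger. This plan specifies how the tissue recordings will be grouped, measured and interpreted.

The natural first analysis would compare culture with tissue and attribute any shortfall to inhibition. However, tissue may supply enough messenger to saturate the response, leaving an added dose little to do.

Our primary comparison will therefore be between tissue pretreated with a synthesis inhibitor and tissue held equally long in vehicle. The inhibitor must spare downstream targets, and pilot incubations will be lengthened until any recovery levels off. Both groups will receive the culture dose.

For each cell, the response will be the potential between spikes after dosing minus that before, taken at 30 seconds and 3 minutes. We will report the difference between group means with its confidence interval. Recovery toward the culture value will support prior saturation. As supporting checks, both the inhibitor and a scavenger, if available, should make the baseline more negative.

Without recovery, we will investigate incomplete inhibition, drug access, opposing synaptic input and changes caused by culturing. Evidence for this explanation is narrow, and weak or intermittent release makes it less likely, so we will treat it as a hypothesis.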